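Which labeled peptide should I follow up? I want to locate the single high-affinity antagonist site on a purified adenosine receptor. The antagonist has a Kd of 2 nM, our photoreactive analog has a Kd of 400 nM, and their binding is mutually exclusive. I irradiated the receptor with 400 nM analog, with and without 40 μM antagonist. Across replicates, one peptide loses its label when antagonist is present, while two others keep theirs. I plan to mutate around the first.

Go ahead with the protected peptide. A real site can stay labeled through a 100-fold excess when a weak parent competes against a tighter probe, or when both fit in the pocket together. In those cases, unprotected sites remain unresolved. Your antagonist, however, binds 200 times more tightly than the probe and excludes it, so labeling at the site you want should essentially vanish. The other two peptides do not report that site. Dock both compounds near the protected adduct, mutate the pocket lining, and measure baseline receptor function and antagonist response.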